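A plant virologist naturally assumes that a twinned outline marks a complete geminivirus particle, made of two fused shells. Yet two separate shells, probably held together by DNA, look much the same and inflate the count unless their junction is inspected.

Likewise, enlarged plates atop inner hair cells suggest damage, although healthy FVB/NJ mice develop them with age, for unknown reasons. Sectioning distinguishes the two. In neither field does contour establish identity.

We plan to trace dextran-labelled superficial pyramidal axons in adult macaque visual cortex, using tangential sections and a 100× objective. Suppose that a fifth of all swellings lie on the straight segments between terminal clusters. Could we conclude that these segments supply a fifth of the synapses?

That inference also rests on contour, and so admits every object that mimics the target. Like an unfused pair of shells, a bulge around a mitochondrion can pass for the real structure, and like the ear's plates it needs sectioning. If such bulges favour the straight segments, their share is exaggerated.

In cat primary visual cortex, only about half of linking swellings are synaptic, the remainder having mitochondria without vesicles. The cat factors, 0.55 for links and 1 for clusters, would reduce a fifth to about 12%. For macaques this is only a suspicion. Before claiming either figure, follow swellings from several cells through serial electron micrographs, and multiply each compartment's count by its own fraction with vesicles and a postsynaptic density.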